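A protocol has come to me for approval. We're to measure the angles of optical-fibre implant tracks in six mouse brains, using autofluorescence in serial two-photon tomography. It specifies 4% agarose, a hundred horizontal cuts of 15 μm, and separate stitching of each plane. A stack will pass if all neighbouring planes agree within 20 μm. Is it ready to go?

The acceptance test is local, whereas the quantity we want spans the whole stack. Limiting each step's error says little about the sum when the errors line up.

A steady 2 μm per cut would pass easily, yet tip a vertical track by almost 8°. Such drift can occur in these stacks, largely on one axis and probably from the knife's push, and separate stitching can add offsets. I could end up blaming the surgery for a lean made during imaging.

I'll amend the protocol to measure the drift directly. The agarose gets fluorescent beads of about 90 μm, a few hundred per plane, since a sphere keeps its lateral centre across several cuts. We'll match those centres, compute all plane offsets together with the first set to zero, and subtract them. A stack will pass when beads excluded from that calculation show no shared slant.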